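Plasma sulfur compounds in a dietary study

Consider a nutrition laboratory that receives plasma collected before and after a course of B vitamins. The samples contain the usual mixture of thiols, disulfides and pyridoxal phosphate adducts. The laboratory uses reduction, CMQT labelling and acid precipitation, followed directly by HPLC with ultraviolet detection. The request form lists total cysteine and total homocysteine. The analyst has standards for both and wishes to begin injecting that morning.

The schedule depends on which compounds must be reported. When the panel includes HPPTCA, the ring-shaped adduct of cysteine and pyridoxal phosphate, acidified preparations must stand for about five hours at room temperature. Residual CMQT labels that compound slowly, probably as acid opens the ring, and prompt injection underestimates it.

Here only total aminothiols are requested. Once reduced, they react with CMQT within minutes at pH 7.4, and the cysteine peak changes very little while the HPPTCA derivative develops. Waiting would add five hours without improving either result. The analyst should follow the ordinary procedure.

1. Prepare calibrators by adding known amounts of both standards to pooled plasma, covering the expected concentrations. Reserve some unspiked pool, and process everything alike.
2. To 50 µL of plasma, add 50 µL of 0.2 M phosphate buffer, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Let reduction proceed for 15 minutes.
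3. Label the released thiols with 10 µL of 0.1 M CMQT for five minutes.
4. Precipitate the proteins with 10 µL of 3 M perchloric acid, and proceed directly to centrifugation at 12,000 × g for ten minutes at 4 °C.
5. Inject the supernatant onto a C18 column. Elute with 0.1 M trichloroacetic acid, pH 1.7, and a gradient of 11–40% acetonitrile over eight minutes, recording absorbance at 355 nm.
6. Subtract the unspiked pool's peak height from each calibrator, plot the difference against added concentration, and read the unknowns from that line.
7. Check percentage recovery as 100 × (spiked result − unspiked result) / added concentration.

Vials that wait in the queue may develop an additional peak ahead of the aminothiols, where labelled HPPTCA elutes. Provided that it is resolved from the two peaks of interest, it has no bearing on the report.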